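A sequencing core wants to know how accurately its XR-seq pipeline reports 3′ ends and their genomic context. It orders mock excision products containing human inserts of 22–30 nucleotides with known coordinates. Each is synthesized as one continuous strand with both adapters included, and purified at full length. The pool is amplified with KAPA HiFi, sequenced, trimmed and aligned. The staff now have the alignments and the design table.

Start from how a molecule becomes a read. With a 3′ adapter present, the primer binds there, and trimming recovers the true insert end. Without one, KAPA HiFi may still extend a primer annealed to adapter-like insert bases. Trimming then removes those bases, which reappear in the genomic flank.

Let f be the fraction of reads formed the second way, and p the chance that a genuine flank matches the adapter's first three bases. The matching fraction is approximately f + (1 − f)p. This is why an excess over p, particularly in short reads, justifies discarding matching reads from ligated libraries.

Here, both adapters were built in during synthesis. No molecule depended on ligation, so f is effectively zero and the expression reduces to p, which the design fixes. Discarding matches would only remove valid standards.

The usual calculation therefore applies. Take each aligned 3′ end, respecting strand, and compute its signed distance from the designed end. Report the fraction with zero error at each insert length, and compare the recovered flanks with the designed ones using all confidently aligned reads.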